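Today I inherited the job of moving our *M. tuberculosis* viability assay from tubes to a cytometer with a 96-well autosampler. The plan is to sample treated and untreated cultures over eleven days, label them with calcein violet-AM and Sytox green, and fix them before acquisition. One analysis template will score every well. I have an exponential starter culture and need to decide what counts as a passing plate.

Any error in my template will reach every well, so I need the right target first. Day-zero controls should be about 90–95% calcein-only and 0–5% Sytox-only. Passing 60–70% on the theory that mycobacteria load poorly or leak when fixed would hide a fault, since neither causes much loss.

I will prepare the wells as follows.

1. I dissolve a fresh vial of calcein violet-AM in 25 µl DMSO and add 0.5 µl per 100 µl of dilute culture, with Sytox at 0.2 µM final.
2. I incubate in the dark at 37°C for one hour.
3. I spin at about 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes. No extra wash is needed. Nothing leaves containment until inactivation has been validated here.
4. I collect calcein at 405 nm excitation through a 450/50 filter, and Sytox at 488 nm through 530/40.

Then I will build the template.

5. I make a double-negative polygon holding over 95% of unstained cells, which also sets my calcein threshold.
6. I stretch the live polygon's Sytox side around all of the live cluster in an untreated, dual-stained well. This matters most, because automatic quadrants from unstained wells can score harmless Sytox background as injury.
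7. I outline dual-stained, heat-killed cells as dead and label the remaining upper region double-positive.
8. I inspect single stains for spillover and check recovery of 0, 25, 50, 75 and 100% killed mixtures.

Later plates need their own age-matched untreated wells. I expect those to drift to roughly three quarters calcein-only after a week and about 60% by the end, mostly by becoming double-positive. Treated cultures still need colony counts, as calcein does not prove regrowth.

The benchmark is narrowly based on chemostat-derived H37Rv, so I will try fresh replicate cultures in our medium before locking the pass limit.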